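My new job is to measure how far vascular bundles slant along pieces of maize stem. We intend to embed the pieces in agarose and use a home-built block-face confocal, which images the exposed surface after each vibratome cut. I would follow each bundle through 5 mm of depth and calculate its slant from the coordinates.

A sliding stack would look like slanting bundles. TissueCyte 2000 stacks of agarose-embedded tumours drift sideways by up to a few hundred microns overall, although neighbouring planes agree within about 20 μm. Whether our rig does likewise needs measuring.

I'll embed fluorescent spheres around the stem, since each sphere's slices share a centre, and plot their x and y shifts against depth. If sizeable shifts are shared on all sides, I'll subtract them and check that beads omitted from the fit straighten. I'll report a slant once an independent view confirms it.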